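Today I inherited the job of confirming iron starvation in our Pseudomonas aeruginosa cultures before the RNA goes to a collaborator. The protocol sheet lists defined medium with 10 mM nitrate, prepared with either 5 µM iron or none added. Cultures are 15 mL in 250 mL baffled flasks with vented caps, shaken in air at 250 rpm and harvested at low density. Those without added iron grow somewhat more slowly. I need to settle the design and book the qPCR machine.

I would worry about omitting iron if these cells were respiring nitrate anaerobically. Then growth can nearly stop with little PrrF or pvdS induction, and adding the Fe(II)-binding protein calprotectin to replete medium can work better, though labs differ on this.

My medium contains nitrate, but dilute cultures shaken hard in vented flasks have plenty of oxygen. Omission works under those conditions, so I will keep the protocol. I will measure PrrF and pvdS in both arms, normalize to a stable reference gene, and confirm induction before shipping.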